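**Interpreting unchanged release**

Yeast geneticists might assume that, if mitochondrial division helps mother cells keep protein aggregates out of their buds, stopping division will let more through. Instead, the undivided mitochondria fuse into nets that trap the aggregates. Division's contribution emerges when fusion is disabled too. In general, an outcome can survive the loss of its usual mechanism because another takes over.

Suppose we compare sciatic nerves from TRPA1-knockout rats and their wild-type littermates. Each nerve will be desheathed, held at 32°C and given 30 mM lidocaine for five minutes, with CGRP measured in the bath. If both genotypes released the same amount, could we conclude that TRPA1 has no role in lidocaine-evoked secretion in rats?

This design also removes one component and scores only the final result, leaving room for a replacement to go unseen. TRPA1 corresponds to division, and any other trigger of secretion to the nets. Equal release could therefore lead us to dismiss an important channel.

Mouse nerve gives good grounds for suspicion. At 10 mM, losing TRPA1 or TRPV1 removes over 90% of release. At 30 mM, wild-type release falls and a channel-independent route, partly using internal calcium stores, closes the gap. That route is recruited by the dose, so try lowering the dose before deleting anything else. Rat nerve needs its own calibration:

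1. Make 10 and 30 mM lidocaine in synthetic interstitial fluid at pH 7.4.
2. Test both genotypes at each concentration, stimulating every nerve once.
3. Repeat in calcium-free fluid. Persistent release would suggest a route other than calcium influx.
4. Judge TRPA1's role at a concentration where wild-type release is clear and requires external calcium, trying 10 mM first.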